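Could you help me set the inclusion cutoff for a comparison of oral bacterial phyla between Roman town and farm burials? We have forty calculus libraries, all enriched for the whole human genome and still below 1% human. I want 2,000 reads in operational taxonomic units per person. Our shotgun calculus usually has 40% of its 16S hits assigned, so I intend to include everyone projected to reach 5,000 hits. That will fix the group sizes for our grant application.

Base your group sizes on 10,000 hits instead. Capture can cut the assignment rate roughly in half, so 5,000 hits would give only 5,000 × 0.4 × 0.5 = 1,000 assigned reads. This can happen despite your low human content, even with an undiminished 16S percentage and longer human fragments. The halving is only a starting estimate, so sequence a few pre-capture aliquots, process both versions identically, and replace 0.5 with your captured-to-shotgun ratio of assignment rates. Then recount who qualifies. Phylum composition should stay similar, so your comparison remains reasonable.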